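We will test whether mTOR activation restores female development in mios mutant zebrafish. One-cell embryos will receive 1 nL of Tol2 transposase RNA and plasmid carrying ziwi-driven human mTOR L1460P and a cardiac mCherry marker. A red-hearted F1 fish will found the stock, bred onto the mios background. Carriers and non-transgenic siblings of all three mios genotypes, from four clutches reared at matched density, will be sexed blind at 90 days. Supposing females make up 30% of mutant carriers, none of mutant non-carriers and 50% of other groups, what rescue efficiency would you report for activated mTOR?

The arithmetic is simple: carrying the transgene raises mutant females from 0% to 30%, against a normal 50%, which restores 60% of the deficit. The 50% in non-mutant carriers also argues against general feminization. The harder question is what that 60% describes.

Every carrier descends from one F1 fish, so all four clutches sample the same Tol2 insertion, or the same few insertions. Integration site and copy number can readily change expression severalfold, and can cause variegation or silencing. That is large enough to matter here, because female development depends on enough oocytes progressing during a limited juvenile window. With only some mutants rescued, this stock may well sit near that threshold. A weaker line could give no females and a stronger one nearly 50%. Your design cannot distinguish limited transgene expression from a real inability of mTOR to replace everything Mios does.

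The red heart doesn't resolve this, since it reports a different promoter in a different tissue. If the F1 carries several insertions, these will also segregate, so red-hearted siblings may receive different germline doses. By contrast, an insertion that happens to suppress mios by disrupting a neighbouring gene is unlikely, so I would trust the existence of rescue much more than its size.

I would report that this stock gave 30% females among mutant carriers versus none among mutant non-carriers, equivalent to 60% rescue in this line. I would not give 60% as the efficiency of activated mTOR itself. To learn how far it generalizes, establish around three single-insertion lines from independent injected founders, compare each with its own non-transgenic siblings, and measure transgene expression or phospho-S6 in juvenile germ cells. Expect the lines to differ, report them separately, and see whether rescue plateaus as expression rises.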